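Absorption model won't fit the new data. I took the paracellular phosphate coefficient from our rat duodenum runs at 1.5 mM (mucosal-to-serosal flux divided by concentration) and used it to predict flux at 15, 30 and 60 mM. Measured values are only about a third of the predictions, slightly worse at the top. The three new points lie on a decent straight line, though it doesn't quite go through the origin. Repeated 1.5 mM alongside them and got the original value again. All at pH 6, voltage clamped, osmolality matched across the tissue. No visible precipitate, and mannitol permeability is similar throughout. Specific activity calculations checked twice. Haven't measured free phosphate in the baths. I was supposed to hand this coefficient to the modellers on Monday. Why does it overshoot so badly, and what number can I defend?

Your 1.5 mM coefficient very likely includes carrier-mediated transport. Rat duodenum has sodium-dependent phosphate uptake, mainly NaPi-IIb, which is near saturation at that concentration but can still carry more than diffusion does. Dividing total flux by concentration treats this fixed contribution as though it grows with dose, so the prediction overshoots, and increasingly so at the top.

The number to defend is the slope of flux against concentration at 15, 30 and 60 mM, with the intercept left free. From your description, it should be roughly 0.3 times the old coefficient. Fit it with animal as the unit of replication and give a 95% confidence interval.

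You can check this today. The intercept estimates the saturated carrier flux, so it should be positive and around 70% of your measured 1.5 mM flux, though it will be imprecise. Your 1.5 mM point should also lie on or slightly below the extended line.

If you can fit in another run, these are the useful tests, in order:

- Measure serosal-to-mucosal flux under clamp at 1.5 and 60 mM, reversing both gradient and tracer in matched tissue. Passive flux is symmetric, so your numbers predict absorptive flux about three times the reverse at 1.5 mM and nearly equal to it at 60 mM. Reverse flux divided by concentration gives an independent estimate that should match the slope, though secretion or edge damage can inflate it.
- Repeat 1.5 and 30 mM without sodium, using NMDG as the replacement and remembering the sodium in your phosphate salts. Flux divided by concentration should converge near the new slope. Rely on reverse flux if sodium removal disturbs conductance.
- Measure ultrafilterable phosphate and final pH in the baths. Millimolar calcium and magnesium cannot bind two thirds of 15 to 60 mM phosphate, so this is only confirmation.

On Monday, give the modellers J = P × C + Jmax × C/(Km + C), with the slope as P and the intercept as a provisional Jmax. Your data don't determine Km, so they will need a literature value or further runs at about 0.05 to 1 mM. Label P as apparent passive permeability for total phosphate in rat duodenum at pH 6 and 0 mV, since both pH and voltage will change the passive flux in vivo.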